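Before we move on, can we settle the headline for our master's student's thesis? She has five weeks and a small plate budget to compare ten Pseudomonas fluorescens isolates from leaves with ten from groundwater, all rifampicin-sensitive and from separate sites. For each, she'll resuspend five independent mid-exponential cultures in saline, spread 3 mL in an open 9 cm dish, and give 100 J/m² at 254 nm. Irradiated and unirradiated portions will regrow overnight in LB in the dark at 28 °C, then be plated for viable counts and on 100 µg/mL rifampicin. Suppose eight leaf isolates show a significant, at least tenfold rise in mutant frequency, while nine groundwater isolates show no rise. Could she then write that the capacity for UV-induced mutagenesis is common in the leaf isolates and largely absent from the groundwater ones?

Let's work out what a rifampicin plate needs before it shows a rise. A cell has to receive damage, fix a suitable rpoB mutation, survive and leave descendants. A flat result could mean failure at any of those steps.

We can set several worries aside. Saline absorbs little at 254 nm and the layer is only about half a millimetre deep, so shielding is unlikely to separate the groups. Darkness prevents photoreactivation, and overnight growth allows resistance to be expressed. Five independent cultures protect against spontaneous jackpots, so we can reasonably trust the eight leaf positives.

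Survival is harder to dismiss. For Pseudomonas, 100 J/m² can be a severe dose, and groundwater isolates may be more sensitive than those from sunlit leaves. Suppose, purely for illustration, that we irradiate 300 million cells and induce one resistant mutant per million survivors. At 10% survival we carry 30 mutants into the LB. At 0.01% survival we expect 0.03, so most cultures receive none, despite identical mutability per survivor. Those survivors can still regrow to a dense culture with an ordinary spontaneous mutant frequency. Because we take viable counts only after regrowth, we might never see the bottleneck, and five replicates would mostly repeat it. We don't know that this happens, but it would give exactly the proposed result.

So we can be confident that the design would not support that headline. She could say that induced mutagenesis was common in the leaf isolates and undetected in most groundwater isolates at this dose, but not that they lack the capacity.

We should have her spot dilutions immediately before and after irradiation, which takes few plates, and retest any heavily killed negative isolates at a lower dose giving survival comparable to the leaf positives. We leave "largely absent" out of the headline unless they remain flat with enough survivors to have revealed a tenfold rise.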